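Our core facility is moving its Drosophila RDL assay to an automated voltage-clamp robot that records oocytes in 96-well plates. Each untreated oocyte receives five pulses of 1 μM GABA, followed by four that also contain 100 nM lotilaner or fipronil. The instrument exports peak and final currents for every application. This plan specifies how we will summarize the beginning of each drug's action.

We will report every application separately, expressing peak and final currents as 100 × test / corresponding current in the last GABA-only pulse. Values above 100% will be retained, because an allosteric antagonist can potentiate before it inhibits. Lotilaner should lift the first peak to roughly 130% and lower subsequent peaks to roughly 70%, whereas fipronil should inhibit immediately. Averaging applications or fitting a simple decline would conceal that reversal. Support for this pattern is limited, so we will verify it on the robot alongside inactive-enantiomer wells, which should remain within about 10% of baseline.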